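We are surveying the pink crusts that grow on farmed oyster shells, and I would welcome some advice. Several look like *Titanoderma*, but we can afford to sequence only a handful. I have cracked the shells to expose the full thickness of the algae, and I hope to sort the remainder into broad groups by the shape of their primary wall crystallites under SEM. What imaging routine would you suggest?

Begin with the hypothallus, the cells against the shell, or with prostrate cells overgrowing an old conceptacle. In *Lithophyllum*, these show regular rhomboids, while the perithallus and usually the epithallus can suggest a misleading granular type. Photograph the outermost wall face-on between filaments in several cells, and keep the tissue constant across crusts. Results from other groups are mixed, and transfer to your genus is unproven, so first compare tissues in your sequenced specimens. Include one from outside the Lithophylloideae, because hypothallial rhomboids may not be exclusive to that subfamily.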